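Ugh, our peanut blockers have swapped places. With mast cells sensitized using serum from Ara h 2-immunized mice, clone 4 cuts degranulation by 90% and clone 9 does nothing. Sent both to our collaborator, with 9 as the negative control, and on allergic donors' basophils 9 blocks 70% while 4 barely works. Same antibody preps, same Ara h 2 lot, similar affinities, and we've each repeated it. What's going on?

Most likely both results are right, and the two IgE repertoires see different parts of Ara h 2. In order, I'd consider these causes:

1. The dominant epitopes differ. Clone 4 probably covers what your immunized mice favor, and clone 9 what patients recognize, possibly the hydroxyproline-containing repeat that E. coli-made immunogen doesn't fully reproduce. The fix is to screen with patient IgE.

2. The Fc contributes differently. Inhibition can depend on FcγRIIb, and the same isotype can engage mouse and human receptors differently. Compare Fc-silent versions or F(ab')2 fragments, and change the Fc if that explains it.

3. The protocols differ. Allergen dose and preincubation affect blocking, although they rarely reverse a ranking. Match preincubation and run full allergen curves.

The quickest test is an IgE competition ELISA, preincubating Ara h 2 with each clone and comparing mouse serum with individual donor sera. If the swap appears without cells, it's the repertoire. If it doesn't, pursue the Fc.

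For a human therapy, treat 9 as your provisional lead, confirm it across eight to ten donors, and retest clones the mouse screen rejected. Use an irrelevant isotype as the negative control from now on. For animal work, use human FcεRI transgenic mice sensitized with patient serum, because your immunized mice could wrongly fail clone 9.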